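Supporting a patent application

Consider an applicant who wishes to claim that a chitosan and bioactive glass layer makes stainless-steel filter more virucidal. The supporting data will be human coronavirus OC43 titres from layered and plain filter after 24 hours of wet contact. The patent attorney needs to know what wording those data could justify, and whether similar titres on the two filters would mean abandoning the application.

Similar titres would show no improvement, without showing that the layer is inert. Plain steel filter reduces recoverable OC43 by roughly 4.5 log during this exposure, which likely obscures the layer's own activity.

Include inert plastic for the same 24 hours; it loses under 1 log. Subtract mean log₁₀ titres: plastic minus plain measures the substrate's effect, plain minus layered measures improvement, and plastic minus layered gives a nonstandard reduction for the complete article. If the filters tie, describe the article's performance against both references, and omit the claim of improved wet activity.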